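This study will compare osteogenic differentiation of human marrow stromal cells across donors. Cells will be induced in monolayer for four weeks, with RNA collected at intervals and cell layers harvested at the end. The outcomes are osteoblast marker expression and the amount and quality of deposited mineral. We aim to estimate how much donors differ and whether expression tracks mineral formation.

**Exposure.** Phosphate will be supplied as 3 mM sodium phosphate. The conventional β-glycerophosphate will be omitted because its hydrolysis varies with donor and culture age, and the released phosphate falls at every medium change. Since free phosphate alters osteoblast transcripts, donor effects would be confounded with dose.

**Culture.** Dibasic and monobasic sodium phosphate, each 0.3 M, will be combined at about 4:1 to pH 7.4 and filter-sterilized. This stock will be diluted 1:100 in low-glucose DMEM supplemented with 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES. Confluent cultures on gelatin-coated plastic will be fed twice weekly for 28 days with medium prepared each week.

**Verification.** The supporting evidence is sparse, the supplement levels are not proven optima, and findings differ among laboratories. Before comparing donors, we will therefore plot spent-medium phosphate by donor and day to confirm that exposure is steady and comparable.

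**Mineral.** Layers will be washed and fixed using Tris-buffered saline, scraped into 1 M HCl, extracted for 48 hours at 37 °C and centrifuged. Calcium will be determined with o-cresolphthalein complexone and phosphate with malachite green. Both quantities will be reported with the molar calcium-to-phosphate ratio. Samples substantially below the bone value of 1.63 will be classed as probable nonspecific precipitation, regardless of staining or infrared appearance, because those methods can fail to reveal it. As the ratio includes protein-bound ions, any claim about mineral phase will require X-ray diffraction.

**Expression.** Each donor's transcripts will be compared with matched induced cultures given no added phosphate. We expect supplementation to tend to increase osteocalcin and osteopontin and to reduce alkaline phosphatase and bone sialoprotein. Associations with mineral will be examined separately for amount and ratio, with donor as the unit of analysis. Neither high expression nor a large deposit will be accepted alone as evidence of good mineralization.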